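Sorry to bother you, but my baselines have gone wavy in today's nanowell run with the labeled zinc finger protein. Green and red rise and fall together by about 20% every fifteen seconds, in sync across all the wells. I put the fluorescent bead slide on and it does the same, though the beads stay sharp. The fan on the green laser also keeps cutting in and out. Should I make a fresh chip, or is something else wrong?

Keep your chip. The green laser's output is almost certainly fluctuating, most likely because its temperature is cycling with that fan. The beads show the same wave without the chip, their sharpness argues against focus drift, and both colors move together because both depend on green excitation.

To confirm it, record the beads for two minutes while noting when the fan switches, or put a power meter at the laser output. If the wave follows the fan, clear the vents, remove dust with the laser off, and check that the head is firmly on its heat sink and away from other equipment's exhaust. Then let it warm up for 30 minutes. Many green lasers are also unstable at low settings, so run near the rated power and attenuate with neutral density filters.

If the output is steady at the head but wavy at the objective, the beam's pointing or polarization is probably drifting. Measure before and after any fiber, polarizing optic or acousto-optic filter to find where the wave appears, and realign there. If the fan keeps stalling or the head gets unusually hot, switch off, borrow another laser and contact the manufacturer, since the fan or temperature controller may be failing. You're ready to resume when the beads hold within a couple of percent for five minutes. Meanwhile, keep the chip wet, cool and dark, and use fresh protein and imaging buffer when you restart.

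Today's movies are probably usable. Subtract the camera offset, then divide both channels by a lightly smoothed, normalized average of the total signal from many wells in the same movie, with the slow bleaching trend taken out. FRET ratios should largely cancel the wave if you subtract background frame by frame, but redo any event detection based on intensity thresholds. Check afterward that your event counts no longer follow the fifteen second cycle.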